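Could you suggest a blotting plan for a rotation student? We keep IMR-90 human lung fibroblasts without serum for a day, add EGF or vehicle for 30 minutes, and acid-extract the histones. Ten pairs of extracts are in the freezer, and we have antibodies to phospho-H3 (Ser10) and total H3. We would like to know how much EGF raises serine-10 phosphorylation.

Order an H3K9me2S10ph antibody as your main probe. In starved fibroblasts, the detectable EGF response occurs on tails dimethylated at lysine 9. Many phospho-Ser10 antibodies cannot bind these, so yours could miss it entirely.

First spot unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose, and confirm that the new antibody binds only the last. Then run it alongside your existing antibodies on parallel blots. For each mark separately, divide by total H3, then by the mean normalized vehicle value. Results vary between laboratories, so check which form rises in your extracts.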